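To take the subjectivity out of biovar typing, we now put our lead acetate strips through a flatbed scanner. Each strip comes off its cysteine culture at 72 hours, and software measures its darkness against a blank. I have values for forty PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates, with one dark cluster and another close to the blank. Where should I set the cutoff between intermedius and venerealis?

Change the reading time before choosing a cutoff. Something like 20% of intermedius isolates have not blackened the paper by 72 hours, and a scanner cannot measure a stain that has yet to form. Your pale cluster may therefore contain both biovars.

Set the cultures up again, microaerobically at 37 °C in a sealed container, with known strains of each biovar and an uninoculated tube to flag contamination. Inspect the strips in place at 72 hours, then scan them at five days. Most slow producers should have darkened by then, and blackening on either occasion indicates intermedius.

Resolve those that remain pale by L-cysteine transporter PCR. Assign venerealis for a 310 bp product and intermedius for 714 bp, noting any disagreement with the strip. Have the software label early negatives as pending, and late negatives lacking PCR as presumptive venerealis.

The five-day endpoint has limited evidence and supplies no scanner threshold. Set yours using the controls, then check it against PCR on all forty isolates.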